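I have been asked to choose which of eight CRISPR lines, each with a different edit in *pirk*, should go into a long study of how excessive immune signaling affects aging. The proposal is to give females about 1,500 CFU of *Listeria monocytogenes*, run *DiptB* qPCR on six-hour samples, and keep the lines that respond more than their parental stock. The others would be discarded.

My shortlist will only be as good as the transcript I rank on. At this dose and hour, Pirk loss leaves *DiptA* and *DiptB* at infected wild-type levels, so I could throw away exactly the lines we want. *Attacin D* (*AttD*) does rise further when Pirk is missing, and I will base the choice on it.

This result varies between labs, so I need to see it work at our bench. I'll put an established *pirk* mutant beside the eight edits and the parental stock, with infected and unchallenged groups for each. Every cDNA gets assayed for *AttD* and both Diptericins, and I'll divide each normalized value by the infected parental mean.

Should the established mutant stand out on none of them, I'll hold all the stocks and adjust the timing, dose or transcript. If its *AttD* is clearly high, I'll shortlist the edits with high *AttD*, even with ordinary *DiptB*. I'll then retest those over a deficiency to exclude background effects, and send the ones that hold up into the aging study.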